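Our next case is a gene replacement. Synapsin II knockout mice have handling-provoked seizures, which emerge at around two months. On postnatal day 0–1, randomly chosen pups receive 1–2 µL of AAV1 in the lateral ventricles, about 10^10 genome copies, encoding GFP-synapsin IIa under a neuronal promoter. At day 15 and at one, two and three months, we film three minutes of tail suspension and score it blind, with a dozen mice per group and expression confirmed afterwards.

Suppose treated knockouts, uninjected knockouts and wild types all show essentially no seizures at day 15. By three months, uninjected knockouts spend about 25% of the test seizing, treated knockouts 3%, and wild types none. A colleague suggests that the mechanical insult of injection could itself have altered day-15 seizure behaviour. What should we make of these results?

The readout is visible seizure activity provoked by handling. At day 15, untreated knockouts have not yet developed the phenotype, so an effective vector and a useless one would both give zero. Injection injury could show up at that age only by provoking seizures, and essentially none occurred. Any suppression would be invisible, but no conclusion rests on that time point.

The more relevant question is whether injection, capsid or GFP could suppress seizures months later, since the comparison group is uninjected. That would require a small neonatal injection to remove nearly nine tenths of adult seizure time. Such injections are generally well tolerated, and substantial brain injury would more plausibly promote seizures. Severe motor impairment could hide convulsions, but should be apparent in the films. Without real rescue, treated knockouts should therefore sit near 25%.

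The fall to 3%, with random allocation, blind scoring and confirmed expression, is best read as substantial rescue of handling-provoked seizures by synapsin IIa through three months. Day 15 is simply a presymptomatic baseline, and the colleague's concern does not alter the conclusion. A GFP-only vector group would formally confirm transgene specificity, while a claim about nonconvulsive seizures would need EEG.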